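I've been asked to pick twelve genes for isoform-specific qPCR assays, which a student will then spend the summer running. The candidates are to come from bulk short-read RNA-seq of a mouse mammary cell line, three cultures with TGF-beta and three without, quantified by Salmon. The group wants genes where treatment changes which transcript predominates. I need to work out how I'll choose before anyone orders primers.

My shortlist depends on the top of a usage ranking, and every false hit wastes an assay. Reads shared among isoforms make counts noisy, so I'm tempted to divide by quantification overdispersion and then use any tool. That would be careless. In simulated data, satuRn's ordering deteriorates with division, and DRIMSeq still makes too many false calls. DEXSeq's false discovery rate comes under control only for genes, and primer design needs trustworthy transcripts.

So I'll get 100 Gibbs resamples per library, read them with catchSalmon, and divide each row of counts by its Overdispersion value. After filtering and normalizing, I'll use current edgeR's glmQLFit and diffSplice. That route gives the best ranking in simulations and keeps false discoveries in check, although I can't credit division specifically.

Since results aren't consistent across labs, I'll first generate a few three-versus-three read sets with our annotation and variability, plant switches, and compare tools on both inputs. Barring a clear winner elsewhere, I'll order primers for up to twelve of edgeR's top significant genes.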